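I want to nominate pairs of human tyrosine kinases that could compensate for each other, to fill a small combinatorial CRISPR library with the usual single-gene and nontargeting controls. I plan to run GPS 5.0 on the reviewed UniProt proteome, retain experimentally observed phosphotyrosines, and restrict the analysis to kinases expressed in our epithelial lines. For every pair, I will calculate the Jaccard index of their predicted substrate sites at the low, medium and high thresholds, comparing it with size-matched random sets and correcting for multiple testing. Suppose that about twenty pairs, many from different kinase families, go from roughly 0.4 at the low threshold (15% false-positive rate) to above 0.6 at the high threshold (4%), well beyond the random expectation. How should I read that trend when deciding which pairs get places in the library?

A Jaccard index that rises with stringency is odd. If two predictors were only moderately correlated, I would expect their lists to share proportionally less as I moved into the tails. Going from 0.4 to above 0.6 means that the disagreements drop away while a common core scores very highly in both models. What would put a site in that core?

GPS scores the resemblance between a tyrosine's flanking sequence and the known substrates of a kinase. Two enzymes with the same preference could therefore share top hits, but so could two models trained on the same peptides. Well studied phosphotyrosines are often assigned to several kinases, across families, and those sites should survive the strictest cutoff in each model, especially when the training sets are small. Keeping only observed phosphotyrosines probably enriches for them. Their near copies in paralogous proteins would then multiply the overlap. Even without shared training sites, two models could converge on a generic acidic context that many tyrosine kinases accept.

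Shrinking list size does not explain the result, since the random sets are matched for it, and chance is unlikely after correction. But random sets share neither training history nor general tyrosine kinase preferences, so beating them leaves both explanations standing. Nor does the 4% false-positive rate help much. It describes how often each model accepts background sites, and says nothing about whether two models make the same mistakes. The expression filter removes pairs that are absent from our cells, but cannot change why their scores agree.

The many cross-family pairs make me more suspicious. Such kinases can compensate, often by feeding the same downstream pathway, but that need not involve nearly identical site preferences. I am fairly sure the trend cannot be read as growing evidence of redundancy, though less sure how much comes from shared annotations.

I will give the rise itself no weight in allocating places. I will recompute the high-threshold overlap after removing both kinases' training sites and their close sequence matches, then rank each pair against the other real pairs involving those kinases, which should discount generic motifs. Pairs that still stand out get places as hypotheses, and the remaining slots go to coexpressed close paralogs.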